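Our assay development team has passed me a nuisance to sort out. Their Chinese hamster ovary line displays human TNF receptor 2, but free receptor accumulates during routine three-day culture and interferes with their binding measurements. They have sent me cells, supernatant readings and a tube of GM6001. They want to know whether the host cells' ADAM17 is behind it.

Trying the tube would be quick, but a negative result would settle nothing. Slow, unstimulated shedding can require ADAM17 yet persist through heavy daily GM6001 treatment. That warning rests on little evidence, so I will check it here.

My verdict will come from two stable shRNAs matched to hamster ADAM17, with depletion confirmed throughout collection. I will compare three-day receptor release per cell against a non-targeting hairpin. A decrease with both implicates ADAM17, whatever GM6001 does. For backup, I will overexpress TIMP-1, TIMP-2 and TIMP-3 individually, looking for inhibition only with TIMP-3 in healthy cells.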